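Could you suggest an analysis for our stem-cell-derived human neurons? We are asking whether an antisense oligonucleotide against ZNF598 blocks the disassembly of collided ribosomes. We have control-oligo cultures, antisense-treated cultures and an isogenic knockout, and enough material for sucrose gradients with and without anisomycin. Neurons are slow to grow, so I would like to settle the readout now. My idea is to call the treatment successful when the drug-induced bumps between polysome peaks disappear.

That criterion could reject a fully effective oligonucleotide. The bumps are halfmers, which carry an extra 40S subunit, and anisomycin induces them even in ZNF598-null human cells. Look instead for a weaker transfer of material from polysomes into 60S and 80S.

1. Run a pilot time course near 500 nM anisomycin and choose the time that best separates control from knockout. The evidence comes from one neuroblastoma line, so confirm the pattern in neurons.
2. Integrate polysomes, 60S and 80S as shares of total ribosomal absorbance. Record halfmers separately with fixed boundaries.
3. Subtract each culture's unstressed share from its anisomycin share to get Δ.
4. For each pool, compute inhibition as 100 × (Δcontrol − Δantisense)/(Δcontrol − Δknockout), using the measured knockout response.
5. Average the pools with control separation well above noise, and estimate error across independent differentiations.

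Compare unstressed traces too, because reduced ribosome loading can imitate inhibition. If they shift, assess elongation by harringtonine runoff with puromycin labelling. Finally, give the oligonucleotide to knockout neurons, where a ZNF598-dependent effect should disappear.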